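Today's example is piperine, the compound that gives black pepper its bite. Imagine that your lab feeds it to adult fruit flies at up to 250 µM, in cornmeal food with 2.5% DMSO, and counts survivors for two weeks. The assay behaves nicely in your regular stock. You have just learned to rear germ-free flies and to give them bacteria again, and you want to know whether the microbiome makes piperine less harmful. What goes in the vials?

Most of you will say to keep the food the same, for comparability. The careful ones will add a group without solvent. But you only know that flies with their usual microbes tolerate this food. Germ-free adults can die from 2.5% DMSO with no piperine present, and that looks just like losing the bacteria that detoxify it. Your extra group would warn you, but it could not tell you how the dead flies would have responded to piperine.

So make the important decision before you cook. Design for the most vulnerable flies, with a quarter of a percent DMSO or less. You get comparability by using that level at every dose in every group, and running your regular stock again.

Let's do the arithmetic. Stock equals dose divided by solvent fraction, so 250 µM over 0.0025 is 100 mM. You stir 250 µL into 100 mL of food. Hold that stock up to the light before filter-sterilizing it. Do you see crystals? Then accept a lower top dose, mix the compound straight into the food, or validate another solvent. Extra DMSO is an option only after germ-free flies have been tested on it.

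Is a quarter of a percent safe? It is a workable starting point, but our knowledge comes from one strain, and the mechanism is unknown. Rehearse with germ-free flies on your cornmeal, with and without vehicle, preferably for both weeks. Score the sexes apart, because either can be about twice as sensitive to a test chemical.

In the real experiment, three microbial conditions mean six control groups, one with vehicle and one without for each. Giving bacteria back does not necessarily give tolerance back. Look at those pairs first, and if any pair diverges, repeat with less solvent. When they match, ask how much piperine changes survival from each condition's own vehicle baseline. Comparing those changes answers your question.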